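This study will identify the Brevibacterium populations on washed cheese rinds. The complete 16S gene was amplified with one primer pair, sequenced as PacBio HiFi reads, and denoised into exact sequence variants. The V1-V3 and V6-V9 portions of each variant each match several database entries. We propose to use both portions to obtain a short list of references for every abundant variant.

**Planned analysis.** We will match each variant directly to the database, retain references that agree with both portions, confirm agreement along the remaining sequence, and report all ties.

Single-region comparison runs are warranted when a mixture model fits counts from separately amplified regions, because uneven amplification and read errors can then draw in additional references. Our two portions belong to one denoised sequence from one amplicon, and no counts are fitted. Requiring both to match can only preserve or shorten the list, so we will use them together as proposed.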